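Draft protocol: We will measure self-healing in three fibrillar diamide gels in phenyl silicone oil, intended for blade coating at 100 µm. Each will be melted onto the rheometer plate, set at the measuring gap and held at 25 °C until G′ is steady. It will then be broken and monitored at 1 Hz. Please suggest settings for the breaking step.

Comments: Loading damage can be dismissed, because the gels set in place. The open setting determines how much injury the healing figure refers to. A network strained only until it flows probably retains enough structure to reconnect, giving an easy success that harsher treatment would not allow. Your blade will take the diamide fibres far past that stage, so a mild setting could endorse a coating that never firms up.

Healing can be nearly complete after 100% strain and slight after several hundred, although G″ exceeds G′ in both cases. Treat 700% as a provisional upper limit:

1. Choose a probe strain linear for all three gels, typically 0.01–0.1%.
2. Apply 100% to 700% in increments of 100%, each for 3 minutes followed by 30 minutes of probing.
3. Cycle fresh samples three times at 100% or 700%, breaking for 10 minutes and recovering for 50.
4. Confirm poor recovery at another gap.
5. Report both recoveries against the original G′, and select mainly on the severe test.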